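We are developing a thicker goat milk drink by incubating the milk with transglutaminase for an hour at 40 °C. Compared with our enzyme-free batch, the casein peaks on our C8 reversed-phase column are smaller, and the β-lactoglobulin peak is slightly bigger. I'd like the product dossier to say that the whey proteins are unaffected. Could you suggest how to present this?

Your bigger β-lactoglobulin peak stands out, because the enzyme cannot make that protein. Cross-linked material is probably eluting with it and could be covering a real loss. Even an unchanged peak would not support your claim. How much this matters in goat milk needs checking directly.

Prepare identically heated batches at 0, 1, 2 and 3 U/g protein and run non-reducing SDS-PAGE with goat whey standards. Monomer bands that fade with dose mean modification. Claim that the monomers are preserved only if calibrated densitometry rules out a meaningful decline.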